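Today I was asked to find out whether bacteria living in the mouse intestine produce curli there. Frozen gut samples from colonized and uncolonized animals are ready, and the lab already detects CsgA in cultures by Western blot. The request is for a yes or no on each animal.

Curli in tissue can survive the single acid treatment that suffices for cultures, and intact fibers stay in the well. A missing monomer could therefore mislead me. I will give the washed, SDS-insoluble pellet three successive rounds of fresh 90% formic acid (in the hood), freezing at −80°C for 1 hour and lyophilization for 24 hours. Then I will blot the entire gel, wells included, looking for monomer and dimer. Signal only in the well calls for further rounds. Since three is not a proven optimum, I will check that signal moves into bands across zero, one and three rounds.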